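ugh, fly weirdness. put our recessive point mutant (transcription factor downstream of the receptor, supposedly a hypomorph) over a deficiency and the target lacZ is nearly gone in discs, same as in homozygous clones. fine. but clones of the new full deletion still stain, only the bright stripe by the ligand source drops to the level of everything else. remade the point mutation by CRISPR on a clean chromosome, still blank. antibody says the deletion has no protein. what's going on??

Your point mutant has probably lost activation but kept repression. Many pathway effectors, such as Su(H), Pangolin and Ci, repress targets without signal and activate them with it. The deletion loses both jobs, so the stripe goes but other enhancer inputs sustain basal lacZ. The point mutant keeps repressing everywhere, hence blank. It can still be recessive because wild-type protein supplies activation, and your CRISPR remake effectively rules out a background hit.

I'd try these in order:

- Drive RNAi against the factor in one compartment of point mutant/Df discs. If lacZ returns to the deletion level, the mutant protein is repressing, and the other compartment is your control.
- Express the mutant in deletion clones by MARCM. It should erase the remaining staining, while wild type should restore the stripe.
- Activate the pathway in point mutant clones, which should stay blank, then knock down the likely corepressor, which should lift lacZ.

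If corepressor knockdown does nothing, the mutant may instead be blocking another activator, and mutating the factor's sites in the reporter would show whether it acts through them.

Beta-galactosidase is stable, so confirm the deletion's basal expression in large, early clones or by lacZ in situ. Look far from the ligand too, since any rise above neighboring cells is direct evidence of derepression.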